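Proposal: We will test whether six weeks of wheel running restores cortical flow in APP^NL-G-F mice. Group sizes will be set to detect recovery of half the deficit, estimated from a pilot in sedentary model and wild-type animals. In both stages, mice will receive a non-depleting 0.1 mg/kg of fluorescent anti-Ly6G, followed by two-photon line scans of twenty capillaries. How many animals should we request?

Review: Most readers will worry about losing neutrophils, but this dose spares them. My concern is that your whole baseline comes from labelled animals. A marker that acts on its target builds the same error into every replicate. A genetic line used to label fly neurons can apparently shorten their branches, and examining more brains only repeats the mistake.

Here the marker binds cells that block capillaries. If it frees some, the pilot will understate the deficit and leave running less to restore. Halving the expected effect roughly quadruples the animals required, and you might still dismiss a useful intervention.

Even labelling doses of anti-Ly6G can raise flow in this model and not in wild-types, probably by weakening adhesion. Other groups' findings are mixed, so use the pilot to check. Scan both genotypes before injection and across the usual imaging period afterwards, including isotype controls. Calculate group sizes from the pre-injection deficit and variance, and in the main experiment finish the flow measurements before labelling.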